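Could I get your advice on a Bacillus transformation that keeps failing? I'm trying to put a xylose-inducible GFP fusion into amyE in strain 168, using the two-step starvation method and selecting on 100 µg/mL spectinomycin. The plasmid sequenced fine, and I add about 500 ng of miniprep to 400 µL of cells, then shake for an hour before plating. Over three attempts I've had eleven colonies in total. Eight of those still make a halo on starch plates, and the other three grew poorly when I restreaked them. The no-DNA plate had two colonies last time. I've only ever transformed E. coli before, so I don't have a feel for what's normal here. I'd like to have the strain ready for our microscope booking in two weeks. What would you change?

My best bet is poorly competent cells, compounded by uncut plasmid. A good prep gives tens to hundreds of colonies or more, and yours are near background. The eight with halos have intact amyE, so they are spontaneous resistant mutants or single crossovers.

I would change these things:

- Get the timing right. Follow OD600 in the first medium at 37°C with vigorous aeration, dilute into warm starvation medium about 90 minutes after exponential growth ends, and use the cells 90 minutes later. Check that your recipe supplies tryptophan (20 to 50 µg/mL), which 168 needs.
- Linearise the plasmid with a single cutter in the backbone, outside the amyE arms and insert, to favour double crossovers. Use 1 to 2 µg.
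- Plate everything after a gentle spin, on fresh plates. Your spectinomycin concentration and one-hour incubation are fine.

Alongside the no-DNA control, transform about 100 ng of genomic DNA from a spectinomycin-resistant strain. Few colonies there implicates the cells, whereas hundreds points to your plasmid, in which case check that its arms flank both fusion and marker.

Restreak candidates on spectinomycin, keep healthy ones without halos, and confirm both junctions by PCR. Your three poor growers merit a PCR, but don't count on them.

Two weeks allows two attempts. If the first fails, borrow proven competent cells or try the one-step MC medium method.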